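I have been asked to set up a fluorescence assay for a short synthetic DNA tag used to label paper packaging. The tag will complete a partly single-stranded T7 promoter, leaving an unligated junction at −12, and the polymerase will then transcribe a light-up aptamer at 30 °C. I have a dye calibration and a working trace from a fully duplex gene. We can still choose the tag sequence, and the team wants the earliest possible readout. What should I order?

First, I must make the tag part of the template strand and keep the non-template strand continuous from docking arm through aptamer. My instinct was to protect the strand being read, but a template nick at −12 performs close to an intact promoter, while a non-template nick could roughly double our wait. So my template oligo will have its 3′ end at −12, and the tag will supply the rest and grip the arm. That ratio rests on limited, indirect evidence, so I will compare early fluorescence slopes for both layouts.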